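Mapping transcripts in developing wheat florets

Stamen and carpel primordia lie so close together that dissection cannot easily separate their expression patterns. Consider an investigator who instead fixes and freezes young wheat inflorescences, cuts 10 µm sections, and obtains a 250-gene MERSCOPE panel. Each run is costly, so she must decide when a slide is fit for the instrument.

Transparency is an unsuitable test, because wheat can image well without achieving it, probably owing to persistent cell walls. Use fluorescence instead. Before hybridization, compare DAPI-channel background at matched settings on either side of a 3–8 hour photobleach in 70% ethanol. After embedding, limit proteinase K clearing to one day at 47 °C, followed by one to four days without enzyme at 37 °C. On imaging day, bleach 3 hours more if background remains high, then stain. Load when nuclei contrast with diminished background. No cutoff is established, so calibrate against early runs.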